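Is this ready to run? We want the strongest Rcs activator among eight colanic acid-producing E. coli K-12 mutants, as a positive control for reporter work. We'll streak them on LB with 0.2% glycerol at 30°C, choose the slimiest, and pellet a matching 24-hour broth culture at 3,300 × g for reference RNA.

Not yet, because you're selecting on something several steps beyond the activity you want. Candidates that fail a later step get rejected however active they are. Screening T cells for multiplication likewise discards some that kill tumours, possibly because division needs extra stimulation.

Your extra step is probably release of polymer from the cell, so you could reject your best control.

Mucoidy can mainly reflect shedding, and a barely mucoid strain may express capsule genes far more strongly. Plates cannot rank them. Choose by RT-qPCR of wza and rprA, normalised to 16S rRNA and the parent. Cells with anchored capsule can also resist pelleting, so first spin 1 ml at 3,300 × g for 10 minutes, and keep any cloudy supernatant.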